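Take rat abdominal fat at lights-on, add angiotensin II, and you might declare that the hormone leaves the lipoprotein lipase gene alone. Yet fat taken from fed rats six hours later turns that gene down under identical culture conditions, probably because a relay protein is then plentiful.

Likewise, Acinetobacter bacteria from a still starter culture build more biofilm than those from a shaken one, even at equal starting density, probably because signals between cells have accumulated. Both samples remember where they came from.

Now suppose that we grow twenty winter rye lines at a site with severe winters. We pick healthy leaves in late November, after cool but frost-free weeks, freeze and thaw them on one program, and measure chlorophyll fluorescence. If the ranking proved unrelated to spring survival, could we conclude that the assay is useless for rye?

Notice that we have controlled everything after collection and sampled just one history, which the test won't wipe away. Our picking date is the rat's hour of day, and our autumn is the starter culture. We might abandon a useful assay.

In wheat and triticale, freshly hardened leaves predict survival poorly, and late-winter leaves do better, possibly because their membranes need real freezing first. For rye, that's a suspicion. So sample the same plots again after weeks of frost, before growth resumes, taking undamaged leaves, and compare both rankings with survival. Also borrow wheat's screen, provisionally: across lines, reaction-center density, trapping and electron transport should all fall as dissipation rises. If they don't, sample later.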